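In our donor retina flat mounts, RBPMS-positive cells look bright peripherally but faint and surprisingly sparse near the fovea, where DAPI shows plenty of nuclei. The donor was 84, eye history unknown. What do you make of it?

My best bet is poor antibody penetration. Ganglion cells form a single layer peripherally but stack around six deep near the fovea, beneath an inner limiting membrane that thickens with age. DAPI gets through much more easily than antibodies do, and faint labeling suggests a staining problem more than cell loss.

Check a confocal stack in side view, about 0.5 to 1 mm from the foveal center, since the pit itself normally lacks ganglion cells. Make sure those plentiful nuclei are in the ganglion cell layer, rather than the inner nuclear layer. Labeling confined to the top tier, or brighter beside a cut, points to access. In that case, remove residual vitreous, permeabilize with 1% Triton, and give the primary five to seven days at 4°C with rocking and azide, then the secondary two days.

Real loss comes next, because glaucoma is plausible at 84 and often involves the macula. That would give a thinned ganglion cell layer, often unequal above and below the horizontal midline. Postmortem delay or long fixation can also weaken RBPMS, so check those records and try gentle citrate retrieval if fixation was prolonged.

The deciding test, and your fallback for counting, is to cryosection a parafoveal strip at 12 to 14 µm and restain it. Several tiers of positive cells confirm an access problem, whereas only one or two suggest loss.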